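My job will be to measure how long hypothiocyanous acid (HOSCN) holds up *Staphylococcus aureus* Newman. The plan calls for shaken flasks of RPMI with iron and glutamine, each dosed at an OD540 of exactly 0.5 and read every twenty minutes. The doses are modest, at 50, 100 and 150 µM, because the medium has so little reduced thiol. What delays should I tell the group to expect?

Cells detoxify HOSCN, so uneven density would be the obvious source of trouble, but every flask is to be dosed at the same OD.

I keep returning to the word "because". We are setting a biological dose range from a single chemical fact about the medium. That leaves out whatever else the agent may react with, and whatever growth in that medium does to the cells' defences. Either could outweigh the fact we happened to pick.

If low thiol doesn't mean high potency, all three doses could lie below the threshold. I'd get a stack of identical curves, and we might record Newman as unusually tolerant when the result belonged to our conditions.

Strain COL makes me take that seriously. It is more sensitive in LB, the very medium that should quench the oxidant, losing about an hour at 135 µM and two at 250 µM before recovering. In supplemented RPMI, 250 µM does next to nothing to its growth. With no known mechanism, I can't be sure that Newman behaves alike.

So I'll tell the group that I suspect little or no delay, and check first. One fresh batch will go into both media at 250 µM, beside buffer controls, with readings for four hours. Inhibition in LB alone would implicate the medium, and none in either would send me back to the stock. If only LB responds, I'll move the series there and use 95, 135, 175 and 250 µM.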